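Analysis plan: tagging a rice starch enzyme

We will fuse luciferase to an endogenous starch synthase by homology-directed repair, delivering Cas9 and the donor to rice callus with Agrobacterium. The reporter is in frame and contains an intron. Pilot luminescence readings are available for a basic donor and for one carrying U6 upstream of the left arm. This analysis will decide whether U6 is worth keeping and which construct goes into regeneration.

These readings arise when repair joins the reporter to the gene, and each reflects one donor layout. Because U6 can be useless at one end yet help severalfold at the other, the pilot cannot rule it out. We will add a matched donor with U6 outside the right arm, reading backward, and run all three with identical nuclease and guides in at least three independent experiments. We will advance the highest signal relative to the basic donor. Evidence on which end wins is limited, but defaulting to the basic donor risks recovering no lines.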